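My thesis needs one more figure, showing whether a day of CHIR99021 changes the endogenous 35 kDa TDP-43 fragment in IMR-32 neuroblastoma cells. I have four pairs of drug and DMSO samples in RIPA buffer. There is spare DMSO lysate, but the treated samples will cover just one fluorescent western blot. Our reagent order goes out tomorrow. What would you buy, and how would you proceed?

The standard purchase is Proteintech 10782-2-AP, but it can pick up full-length TDP-43 and miss the basal fragment, overlapping immunogen notwithstanding. Your only blot could then look negative even if CHIR99021 had more than halved the fragment. Order Abcam ab57105 and use it at 1:1,000 overnight at 4°C with a near-infrared anti-mouse secondary. Not every laboratory finds the same advantage, so borrow some polyclonal and compare them on your spare DMSO lysate. Commit the treated samples once the control fragment is strong enough to stay measurable well below half its intensity.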